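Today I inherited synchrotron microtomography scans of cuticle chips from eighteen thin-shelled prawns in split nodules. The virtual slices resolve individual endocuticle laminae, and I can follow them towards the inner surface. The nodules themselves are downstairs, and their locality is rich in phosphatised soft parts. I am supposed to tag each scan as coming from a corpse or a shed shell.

Sharper imaging cannot rescue the lobster rule. A shed prawn shell can retain those same inner laminae, however they are imaged, so I cannot tag anything even "probable corpse" yet.

I need the nodules. If their bed routinely preserves prawn muscle, I will call bodies with muscle carcasses, and well-exposed bodies without it moults, verifying absence with ultraviolet spectra against local references. A selectively missing carapace adds support if burial was calm and quick. Doubtful cases stay open. Since cuticle evidence is sparse, I will then compare scans between those groups.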